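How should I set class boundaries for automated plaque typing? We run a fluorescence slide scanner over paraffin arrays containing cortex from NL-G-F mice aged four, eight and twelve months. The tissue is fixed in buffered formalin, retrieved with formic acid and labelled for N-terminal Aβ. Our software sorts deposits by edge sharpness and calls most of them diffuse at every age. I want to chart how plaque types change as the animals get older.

A scanner records the Aβ left after fixation and retrieval, so edge sharpness reflects preparation as well as biology. In this line, paraformaldehyde followed by formic acid makes plaques look diffuse, and buffered formalin probably does too. Moving your thresholds cannot restore the original outline.

Build the age series from tissue fixed in Davidson's fluid, which gives solid plaques in NL-G-F. Mix 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3. Perfuse with PBS, immerse immediately for one day, embed in paraffin and cut at about 6 µm. Give dewaxed sections four minutes in 98% formic acid.

The evidence is qualitative and formalin's role is inferred, so keep one hemisphere in your current fixative for a few animals. Put both halves on the same array and scan at fixed settings, using your N-terminal stain and an Aβ38/Aβ42 double label. Check cores with thioflavin S on neighbouring sections without formic acid. If the classes shift with fixative, retrain on Davidson's tissue and flag the old diffuse calls as possibly artefactual.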